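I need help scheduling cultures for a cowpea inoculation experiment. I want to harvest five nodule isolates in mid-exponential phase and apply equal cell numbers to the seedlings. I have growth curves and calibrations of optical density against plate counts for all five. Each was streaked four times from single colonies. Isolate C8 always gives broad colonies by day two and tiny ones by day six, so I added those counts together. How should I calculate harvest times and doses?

Hold off on calculating for C8, because its curve and calibration may combine two organisms. Bacteria that cling together can found one colony at every streaking. A fast companion could then account for most of your turbidity while contributing no nodules.

1. Disperse a C8 colony in buffer with sodium deoxycholate, vortexing at full speed for five minutes. Everything else depends on this separation. Since there is no validated concentration, run a dilute series with a detergent-free control and select one that leaves both types alive.
2. Spread dilutions and keep the plates for seven days or longer. Replate several colonies of each size to see whether their descendants stay uniform.
3. Compare their BOX-PCR fingerprints and 16S sequences, and test each line alone on cowpea beside uninoculated plants.
4. If the lines are stable and genetically distinct, replace the old curve and calibration with new ones for each.

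Then read harvest times from the middle of each exponential phase. The volume per seedling is the desired viable count divided by colony-forming units per millilitre.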